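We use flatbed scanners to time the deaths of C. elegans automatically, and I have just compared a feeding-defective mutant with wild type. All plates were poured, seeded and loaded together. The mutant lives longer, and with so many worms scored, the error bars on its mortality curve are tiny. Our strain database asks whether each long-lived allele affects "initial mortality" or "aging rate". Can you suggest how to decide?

Leave that field blank until you have repeated the comparison with independently grown worms and fresh plates. Enter the Cox hazard ratio and survival curves meanwhile.

Gompertz baseline and slope estimates counterbalance, so altered early deaths can switch the category while the overall advantage persists. Your tiny error bars contain no run-to-run variation.

Fit h(t) = a·exp(bt) per strain within each run, and choose a category only if the mutant's effects on log(a) and b recur in sign and magnitude. This caution comes from limited mouse work, so your repeats will test its relevance to worms.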